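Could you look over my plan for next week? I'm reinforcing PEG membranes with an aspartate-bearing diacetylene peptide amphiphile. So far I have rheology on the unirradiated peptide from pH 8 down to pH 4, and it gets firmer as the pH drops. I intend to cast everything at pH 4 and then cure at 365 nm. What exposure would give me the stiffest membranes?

Most people would pick the firmest starting gel too, but suppressing charge can cost you polymer, apparently by packing the diacetylenes unfavorably. Settle the pH before the exposure.

Begin at pH 7 without added salt, even if it stays liquid, and bracket it with pH 5 and 9. Irradiate at 5 mM, collecting spectra between 30 seconds and one hour. Refine toward the greatest integrated absorbance over 400–700 nm, since a neutral optimum is unproven for your peptide. Cast with every component at that pH, then cure until the modulus levels off.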